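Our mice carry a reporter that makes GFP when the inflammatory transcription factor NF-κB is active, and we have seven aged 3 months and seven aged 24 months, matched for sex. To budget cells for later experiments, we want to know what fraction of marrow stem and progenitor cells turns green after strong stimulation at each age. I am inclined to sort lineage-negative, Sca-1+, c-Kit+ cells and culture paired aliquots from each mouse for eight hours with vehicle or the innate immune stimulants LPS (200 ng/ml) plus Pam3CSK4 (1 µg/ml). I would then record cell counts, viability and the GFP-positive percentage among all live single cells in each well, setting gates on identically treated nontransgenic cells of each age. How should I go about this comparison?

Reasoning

Sorting before stimulation works in your favor. Inflammatory signals raise Sca-1 and can lower surface c-Kit, so identifying the population afterward could change which cells you count. Because you define it first and then score all live single cells, shifting markers cannot move cells into or out of your denominator.

Death or division could still alter that denominator. Eight hours allows little proliferation in freshly isolated stem and progenitor cells, however, and your counts and viability measurements will reveal any substantial loss at either age. They also let you calculate green cells recovered per cell plated, which is the number your budget needs.

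The signal itself develops over time. NF-κB can enter and leave the nucleus well before you harvest, but GFP is made and matures within a few hours and generally outlasts that pulse, so eight hours is a sensible readout. Stimulated cells also release cytokines that may activate their neighbors. That would matter if you were counting direct responders, but a cell turned green secondarily still counts toward your yield. Activation from sorting or preexisting inflammation will appear in the paired vehicle wells, while your treated, age-matched nontransgenic cells account for changes in autofluorescence.

The sorted population also changes with age, with old marrow containing proportionally more myeloid-biased stem cells. A difference between ages could therefore reflect a different mixture of cells as well as different responsiveness. Your later experiments will draw on those same mixtures, so this does not distort the estimate you need, and seven mice per age should give a serviceable picture of the variation.

Go ahead as planned. I am confident that this design answers your budgeting question. For each mouse, report the vehicle and stimulated GFP-positive percentages and the yield of live green cells, then compare the ages with the mouse as the unit of replication.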